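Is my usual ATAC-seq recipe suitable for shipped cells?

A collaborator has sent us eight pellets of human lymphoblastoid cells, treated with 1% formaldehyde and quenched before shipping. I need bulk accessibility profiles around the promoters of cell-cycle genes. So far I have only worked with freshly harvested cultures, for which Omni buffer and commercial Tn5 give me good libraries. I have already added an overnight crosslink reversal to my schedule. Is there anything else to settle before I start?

Yes, tagment at 55 °C for 30 minutes. Keeping the usual 37 °C would cost you promoter signal. Although heat reduces transcription start site enrichment in native nuclei, it raises it by about half in fixed ones. CTCF sites might also gain, but enhancers lose a little coverage and mitochondrial reads go up, so allow for losing around half your reads. The effect has not been widely checked across cell types. Split one pellet between the two temperatures, confirm the improvement, and then treat all eight alike.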